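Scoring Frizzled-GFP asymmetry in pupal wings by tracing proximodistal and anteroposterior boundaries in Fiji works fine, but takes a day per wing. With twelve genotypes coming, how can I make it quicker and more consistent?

Switch to automatic segmentation with Tissue Analyzer in Fiji, which gives polarity magnitude and angle for every cell. Segment on a junctional marker if you have one, since Frizzled-GFP leaves some boundaries faint. If corrections take too long, generate the masks with Cellpose. QuantifyPolarity is a good alternative for measurement, especially its PCA method when genotypes alter cell shape.

Keep pupal age, temperature, wing region and imaging settings fixed, and align the proximodistal axis the same way. A few hundred cells per wing is plenty, with eight to ten wings per genotype, each from a different pupa and counted as one replicate.

Validate on three wings you've already traced, including a weakly polarised one, then lock the settings and run everything with blinded filenames.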